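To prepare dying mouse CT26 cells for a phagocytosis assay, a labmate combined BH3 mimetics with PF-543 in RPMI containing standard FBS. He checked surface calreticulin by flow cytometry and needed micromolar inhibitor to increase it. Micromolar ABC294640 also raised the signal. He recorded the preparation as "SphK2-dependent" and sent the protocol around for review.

Neither compound justifies that label. Micromolar ABC294640 also engages SphK1. The PF-543 dose is ambiguous because standard FBS delivers sphingosine-1-phosphate (S1P), which could replace what inhibited SphK1 no longer makes.

The isoform test belongs in delipidated serum, where 100 nM PF-543 can be enough. Let the cells attach for 24 hours in complete medium, rinse, and treat parallel plates in 5% delipidated or 5% ordinary FBS. Adjust the mimetics to a submaximal response in each, since lipid removal may sensitize cells. Titrate PF-543 for 20–24 hours, alone and with mimetics. Within each serum, divide the combination signal by the mimetics-only signal.

An increase at 100 nM in delipidated serum points to SphK1. Favor SphK2 or off-target activity only if high doses remain necessary there despite verified SphK1 inhibition.

This reasoning comes from one human line and remains unproven, so confirm the isoform genetically in CT26 using delipidated serum. Also test whether adding albumin-bound S1P at the ordinary medium's measured concentration removes the low-dose response.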